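Electroporation from the adult mouse brain's ventricle is meant to put DNA into stem cells that will later grow as spheres in culture. I read that almost no spheres end up labelled, probably because the route favours other cells lining the cavity.

Similarly, TgHoxa3-Cre, a mouse line used to delete genes in hindbrain segments five and six, misses the back of six. Neurons born there stay intact, and mutants look too mild. Both tools apparently skip a particular kind of cell, however well they work on the rest.

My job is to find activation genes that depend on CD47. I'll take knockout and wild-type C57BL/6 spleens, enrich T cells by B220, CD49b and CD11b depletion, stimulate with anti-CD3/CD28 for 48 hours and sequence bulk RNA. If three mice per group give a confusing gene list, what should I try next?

More mice won't help if my cocktail has its own back of segment six, and it does. Immature NK cells lack all three targets and stay with the T cells. CD47-deficient spleens have more of them, and they divide during stimulation, particularly in knockouts. Whereas the missed neurons soften a phenotype, these cells could invent one, with NK transcripts appearing as genes induced in knockout T cells.

I'll first stain both genotypes for viability, CD3, CD4, CD8 and NK1.1, after isolation and again at harvest, and compare the CD3−CD4−CD8− NK1.1+ share of live singlets. A lysate can't be gated, so if carryover differs I'll sort NK1.1-negative CD4+ and CD8+ cells from both groups before culture and recheck purity. A difference that belongs to the T cells should survive that sort.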